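A tissue engineer would naturally assume that the gel giving the best vessel networks in a still dish is best for brain organoids too. Yet that test favours dilute gels, which break when shaken. It omits the load that makes strength matter, and any test lacking such a demand can make a necessary property look dispensable.

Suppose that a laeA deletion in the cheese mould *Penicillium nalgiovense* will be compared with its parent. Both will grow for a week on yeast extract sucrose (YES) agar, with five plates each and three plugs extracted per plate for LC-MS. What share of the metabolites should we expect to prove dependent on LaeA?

Here too, a single favourable setting supplies the whole verdict. Rich agar corresponds to the still dish, and LaeA to gel strength that may never be called upon. No share can be predicted, but we should suspect an underestimate. The resemblance is one of logic, and does not tell us which medium would expose the need.

That knowledge comes from *Aspergillus niger*, where asperrubrol, atromentin and JBIR86 require LaeA on Czapek yeast autolysate (CYA) agar but escape the requirement on the more productive YES. For the cheese mould, first grow both strains on both agars for seven days at 25 °C in darkness. If the mutant loses peaks only on CYA, use CYA for the full comparison.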